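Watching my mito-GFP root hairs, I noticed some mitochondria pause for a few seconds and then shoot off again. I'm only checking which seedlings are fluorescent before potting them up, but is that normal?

Yes, that is completely normal. Plant mitochondria are carried along actin filaments by myosin motors, and they often pause, wobble in place and then set off again at up to several micrometres per second. Root hairs show this particularly well because their cytoplasm streams so vigorously. It is a good sign that the cells are alive and healthy, and there is nothing you need to test.

Go ahead and pot up the seedlings with clear fluorescent dots or short rods. Keep their time on the slide brief and the roots wet, lift them from under the cotyledons without pinching the stem, and cover the pots for the first few days while they adjust to soil.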